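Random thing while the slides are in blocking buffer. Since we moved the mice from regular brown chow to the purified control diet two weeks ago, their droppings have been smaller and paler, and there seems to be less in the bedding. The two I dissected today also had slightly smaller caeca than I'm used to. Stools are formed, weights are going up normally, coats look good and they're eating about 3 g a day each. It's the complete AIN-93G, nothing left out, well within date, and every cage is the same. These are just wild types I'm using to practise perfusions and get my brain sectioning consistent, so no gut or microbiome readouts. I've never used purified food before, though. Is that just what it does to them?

Yes, that's normal on AIN-93G. Chow contains plenty of mixed plant fibre, whereas the purified diet is highly digestible, with just 5% cellulose as its fibre.

- Droppings are smaller and fewer because there's less undigested residue.
- They're paler because the diet lacks chow's plant pigments.
- Caeca shrink because there's less material to ferment.

With formed stools, normal weight gain and 3 g a day eaten, your mice sound healthy, and none of this will affect your perfusion or sectioning practice. Purified pellets crumble and go rancid more readily than chow, so keep the bag sealed in the fridge and replace the hopper food weekly.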